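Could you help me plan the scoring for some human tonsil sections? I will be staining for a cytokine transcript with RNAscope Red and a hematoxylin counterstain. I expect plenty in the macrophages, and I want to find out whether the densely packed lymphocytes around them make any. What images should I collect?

Most people would score brightfield images, but these can miss weak expressers. In mouse marrow, Tgfb1 looks largely confined to cells such as megakaryocytes, yet the red product's fluorescence reveals signal in most cells. That is reason to check crowded tonsil too.

Photograph each field in brightfield to identify cells, then through a TRITC/Cy3 filter, exposing for faint dots. You needn't restain. Image a matched dapB section identically, and accept only signal above its background. Decide about the lymphocytes from that fluorescence comparison.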